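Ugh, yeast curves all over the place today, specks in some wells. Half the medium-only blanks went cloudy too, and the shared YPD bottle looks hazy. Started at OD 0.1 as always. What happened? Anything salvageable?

Your YPD is almost certainly contaminated. A hazy bottle plus cloudy blanks points to the medium, and the specks are probably clumps of the contaminant or of yeast aggregating with it. Today's curves aren't usable for rates or yields, even the normal-looking ones, because every well got the same medium. Your frozen stocks and agar plates should be fine if they never met that bottle.

1. Label the bottle, take it out of use and tell everyone who shares it. Check other bottles from the same batch.

2. Look at a drop from the bottle and a cloudy blank at 400×. Tiny rods or cocci mean bacteria, filaments mean mold, and budding cells mean stray yeast. For confirmation, spread 100 µL on YPD agar and leave it at 30 °C for a day or two.

3. Autoclave or bleach the bottle's contents, the plate and any precultures grown in that medium. Flag any glycerol stocks recently made with it.

4. Start new overnights today from clean colonies in fresh YPD, alongside an uninoculated tube. If that tube is clear tomorrow, rerun at OD 0.1 as usual.

5. Wipe down the pipettes, and use a new plate, reservoir and box of tips. If blanks still turn cloudy while the medium-only tube stays clear, look at plate handling or splashing during shaking. If the tube clouds too, suspect the glucose stock, another additive or the autoclave run.

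If a strain exists only in a contaminated culture, streak it for single colonies before discarding anything. YPD with 100 µg/mL ampicillin and about 30 µg/mL chloramphenicol will suppress most bacteria, though not other fungi. Restreak once and check its markers.

Keep today's data only as a rough guide to timing the repeat. From now on, keep your own 50 mL aliquots of YPD and swirl each against the light before use, since settled contaminants can leave a bottle looking clear.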